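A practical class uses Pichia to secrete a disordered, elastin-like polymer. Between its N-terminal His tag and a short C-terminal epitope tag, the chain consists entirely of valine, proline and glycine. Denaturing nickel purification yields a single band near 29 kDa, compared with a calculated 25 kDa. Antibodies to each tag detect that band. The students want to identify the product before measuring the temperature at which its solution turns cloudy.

Question 1. When might a slow band from yeast medium conceal a shortened protein?

Answer. This can happen when an exposed chain has protease sites, such as lysines and arginines, together with many serines or threonines. O-linked sugars can then more than cancel the effect of cleavage on migration. If the fragment contains clustered histidines, it may also be recovered on nickel without its tag.

Question 2. Does this polymer meet those conditions?

Answer. It does not. Valine, proline and glycine provide no sites for O-mannosylation, no basic residues for yapsins to cut after, and no histidines for binding the resin. A piece of this polymer would have no sugar coat to make it look large. The modest excess in apparent mass is ordinary for elastin-like chains on SDS gels.

Question 3. What should the students conclude and do next?

Answer. They should accept the straightforward reading that the product is intact, since the lone band carries the markers for both ends. They can record the calculated and apparent masses, dialyze away the denaturant, and begin their turbidity measurements.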